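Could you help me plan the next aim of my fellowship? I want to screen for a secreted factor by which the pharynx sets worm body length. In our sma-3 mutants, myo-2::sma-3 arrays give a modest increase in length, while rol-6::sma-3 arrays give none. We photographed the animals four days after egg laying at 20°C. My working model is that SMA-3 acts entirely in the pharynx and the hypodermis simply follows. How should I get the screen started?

Retest the hypodermis with elt-3::sma-3, and co-inject your two existing constructs, before designing the screen. Your model depends on the rol-6 result, which may be a false negative. Like dpy-7, this collagen promoter can be functional in the hypodermis yet fail to rescue a Smad mutant unaided. Injecting more is unlikely to help, but pairing it with pharyngeal expression can reveal a large contribution.

Start with a null allele if available, as missense protein may interfere. Establish attainable rescue by driving your cassette from the sma-3 promoter. Retain small introns, remove large ones that could carry enhancers, and make sure any tag preserves function.

Next, prepare arrays with elt-3 alone, rol-6 alone, pharyngeal drivers alone, and pharyngeal drivers plus each hypodermal construct. Ideally, pair myo-2 with marg-1 to reach marginal cells as well as muscle. Keep several lines of each, choosing fluorescent larvae to avoid favoring big adults.

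Keep your 96-hour photographs, but add a session at about 120 hours, once every synchronized animal is laying. Faster maturation makes rescue look larger on day four. Express each line's gain as 100 × (mean length with array / mean sibling length without array − 1), and set it beside the native control. Expect elt-3 rescue to be partial, perhaps under half of that control.

Then exclude hypodermal leakage from your pharyngeal promoters. Take long reporter exposures, and confirm that neither rescues a dpy-7 mutant when driving dpy-7.

If elt-3 lengthens the worms, or the combination beats pharyngeal expression alone, rewrite the aim to allow SMA-3 action in both tissues. This would show that each can contribute, leaving normal requirement open. Other groups have had varying outcomes with these promoters, so treat my ranking as provisional and let your side-by-side lines test it.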